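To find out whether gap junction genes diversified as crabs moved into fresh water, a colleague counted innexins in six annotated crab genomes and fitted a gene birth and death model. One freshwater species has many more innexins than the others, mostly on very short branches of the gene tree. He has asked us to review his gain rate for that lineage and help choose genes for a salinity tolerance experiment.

Most reviewers would start by purging duplicate haplotigs and refitting the model. That leaves a possible error in the input untouched. Large integrated DNA viruses can carry intact, intron-containing innexins, and each viral copy is a real locus that the model would score as a host duplication. Both the rate and the shortlist depend on excluding this.

He should first compare the DNA around the short-branch genes. If the loci share their neighbors too, he should extend a consensus to the ends of the shared unit, even over hundreds of kilobases, and run profile searches for viral polymerase, capsid and envelope proteins. The unit's copy number is its total nonoverlapping matched length divided by its consensus length, and should be roughly half its number of junctions with host DNA. Agreement with the number of short branches is suggestive, but each innexin must be located within the unit.

All six genomes need screening, because relatives can differ greatly in their viral copy numbers. He should set aside virus-borne genes and unresolved fragments, resolve alleles, and then refit the model and choose targets from the host genes.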